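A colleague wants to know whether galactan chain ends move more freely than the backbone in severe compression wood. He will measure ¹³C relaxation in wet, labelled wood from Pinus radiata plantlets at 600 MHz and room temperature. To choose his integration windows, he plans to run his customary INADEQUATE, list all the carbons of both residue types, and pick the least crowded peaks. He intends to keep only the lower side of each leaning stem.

The most important change is to keep the upper side too, because he needs that opposite wood for his peak list.

In this material, INADEQUATE distinguishes roughly two carbons per galactose residue. He should expect broad backbone features around 78.5 and 74.5 ppm, with terminal C4 and C5 only partly resolved. Keeping the wood wet does not prevent this, and neither does switching between direct and cross polarisation (CP). He would be choosing relaxation windows without knowing where most of the galactan signals lie.

He should replace that step with 2D CP proton-driven spin diffusion on each labelled tissue. The two runs must share the same settings: 12 kHz spinning, a 1 ms ramped contact, 30 ms mixing, roughly 7 ms of indirect acquisition and a 2 s recycle delay. Processing must also match, with a squared sine bell in the indirect dimension and 50 Hz exponential broadening in the direct one.

Next, he should pull out the C4 slices at 78.5 ppm for 4-linked galactose and 69.5 ppm for terminal galactose. From each compression slice, he subtracts k times its opposite-wood partner. His first k should match the cellulose C4 signals at 89 ppm. He should then move k both ways and trust only a whole galactose pattern that remains in position. For the backbone, this includes C1 around 105 ppm, C6 around 62 ppm, and C2, C3 and C5 at roughly 72–75 ppm.

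This supplies all the shifts of both residue types, although the lines stay broad. The heights cannot tell him how much galactan each window holds, since CP emphasises rigid components, and opposite wood has galactan of its own and a different mix of other polymers.

My recommendation is to harvest both sides and fix the relaxation windows once the difference slices are assigned.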